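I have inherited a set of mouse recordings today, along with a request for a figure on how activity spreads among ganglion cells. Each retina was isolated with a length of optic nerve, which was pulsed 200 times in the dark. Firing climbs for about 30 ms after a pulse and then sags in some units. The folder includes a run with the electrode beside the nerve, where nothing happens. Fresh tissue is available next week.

I am tempted to label the climb as spread through gap junctions. But the off-nerve run only tells me that the nerve is required. Stimulating it might leave cells briefly easier to fire, including those with no antidromic spike. For now, my caption can only say that the climb depends on nerve stimulation.

Next week's priority is holding the same units through control solution and 100 µM meclofenamic acid. I need baseline rates above 1 Hz to see the sag. I will test climb and sag separately against the 320 ms before each pulse, resampling trials and applying Bonferroni correction.

If the sag disappears, I know the blocker did something. A climb that outlasts it is then unlikely to come from coupling alone. I could suggest intrinsic excitability, though I would not have excluded leftover coupling, chemical excitation or efferents. If neither phase changes, I cannot tell whether the drug worked.

I expect the climb to survive, but that hunch rests on slim evidence from salamander. Mouse needs its own answer.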